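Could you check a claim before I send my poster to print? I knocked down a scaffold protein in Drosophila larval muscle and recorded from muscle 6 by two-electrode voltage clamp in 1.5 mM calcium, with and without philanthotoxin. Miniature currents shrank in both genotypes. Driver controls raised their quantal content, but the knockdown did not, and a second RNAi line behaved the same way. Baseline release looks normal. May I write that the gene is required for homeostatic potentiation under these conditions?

Yes, print the claim as written, with the recording conditions beside it. An apparent block needs retesting when it was measured at 0.3–0.5 mM calcium, where potentiation can be induced yet go unexpressed, even after a muscle-only knockdown. You recorded at 1.5 mM, the assumed physiological level, and under voltage clamp, so that concern does not apply. Plot quantal content as usual, dividing mean evoked current by mean miniature current, and compare treated with untreated muscles within each genotype. Your wording rightly leaves open which stage of potentiation fails.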